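A hasty reader, seeing mutant mice balance on a rotating rod as long as controls, would call their coordination normal. But mutants with previous sessions can pass a test that untrained ones fail, possibly by learning to compensate.

Likewise, a third-day count of Candida yeast in fluconazole plus cyclosporin A would miss much of the early killing. Numbers drop on the first day and then climb, and nobody knows why. Both readings come after the original effect has had time to disappear.

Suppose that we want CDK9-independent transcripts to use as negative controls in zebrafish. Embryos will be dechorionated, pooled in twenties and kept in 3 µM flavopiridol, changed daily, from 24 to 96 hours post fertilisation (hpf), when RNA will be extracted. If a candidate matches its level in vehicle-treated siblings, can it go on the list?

These larvae resemble the practised mice and the regrown culture: a normal value may conceal an earlier fall, putting a CDK9-dependent gene on the list. Unlike the rod, the drug's action can itself weaken, so it needs measuring too. Phosphorylation of its target's substrate, polymerase II Ser2, can normalise by 96 hpf despite daily changes, possibly because Cdk9 protein rises. Meanwhile gata4 passes from below control to above it. Before listing a candidate:

1. Collect RNA and protein from both groups within the first few hours, then at 48, 72 and 96 hpf.
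2. Blot for phospho-Ser2, total polymerase II, Cdk9 and a loading control.
3. Divide normalised phospho-Ser2 by the same-age control value.
4. Reject candidates that change when this ratio first falls clearly below one, even if they later recover with phosphorylation still low.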